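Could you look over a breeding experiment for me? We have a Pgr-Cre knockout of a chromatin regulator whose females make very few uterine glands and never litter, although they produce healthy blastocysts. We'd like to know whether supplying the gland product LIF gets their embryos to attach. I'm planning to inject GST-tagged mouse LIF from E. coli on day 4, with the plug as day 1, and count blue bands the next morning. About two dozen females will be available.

Divide those females among three groups: LIF on day 4, LIF on day 5, and vehicle. Day 4 works in several gland-defective mice, but a gland-deficient uterus can also approach receptivity about a day late, so that LIF fails on day 4 and restores attachment on day 5. Nobody has established this for your knockout, and your single injection day could leave you wrongly calling it unrescuable.

Give 50 µg of your preparation intraperitoneally at 09:00 on the assigned day. Score everyone on day 6, after an intravenous injection of 100 µL of 1% Chicago Blue in saline. Flush any horn without bands to see whether blastocysts were there to attach.

Read the vehicle group first. If those mice attach well, they don't need LIF for attachment. Otherwise, keep day 4 if it works, or adopt day 5 if it beats both other groups. If neither works and you recover blastocysts, confirm that the LIF is active and consider induced diapause. Wherever you get sites, assess decidualization separately, against controls matched for time since attachment.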